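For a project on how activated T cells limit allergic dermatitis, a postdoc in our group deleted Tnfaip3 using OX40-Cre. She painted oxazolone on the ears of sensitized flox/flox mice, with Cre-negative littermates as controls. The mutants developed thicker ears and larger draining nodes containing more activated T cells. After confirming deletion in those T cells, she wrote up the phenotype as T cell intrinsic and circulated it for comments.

The conclusion is premature. OX40-Cre also recombines widely in normal epidermis and hair follicles, so her mice should be regarded as lacking the gene in both keratinocytes and T cells. Defective skin can itself enlarge nodes and activate T cells, which littermate controls cannot reveal.

She should give irradiated, congenically marked, Cre-negative hosts either Cre-positive flox/flox marrow or Cre-positive marrow with wild-type Tnfaip3. After eight to twelve weeks, she should confirm chimerism and repeat the challenge. A T cell effect should follow the donor. If wild-type marrow in mutant hosts reproduces the swelling, she should suspect the skin.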